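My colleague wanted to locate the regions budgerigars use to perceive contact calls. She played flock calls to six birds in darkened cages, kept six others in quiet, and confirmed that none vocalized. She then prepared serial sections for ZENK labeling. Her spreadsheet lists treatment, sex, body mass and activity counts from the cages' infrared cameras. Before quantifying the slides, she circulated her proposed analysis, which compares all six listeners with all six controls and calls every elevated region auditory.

The activity counts need to decide which birds enter this comparison. Playback can provoke movement even in darkness, and movement induces ZENK beside the vocal nuclei and in somatosensory regions. Ruling out vocalization leaves that source of labeling untouched.

She should have the footage scored blind for steps, hops, climbing and wing movements, including the hour before testing. Before looking at slides, she should derive a cutoff from resting controls, since none is established, and apply it to both groups. Only regions where awake, still listeners exceed awake, still controls should be called hearing-responsive. Movers form a separate group, and exclusions must be reported.

This will probably require more birds. Zebra finch playback can cost half or more, but that is a loose guide and may not transfer to budgerigars. Her own footage gives the qualifying fraction p, and retaining six takes about 6/p.

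She can also fit log(expression) = a + b × log(1 + movements) + c × playback, provided the groups overlap in movement. Simply masking movement areas would be a mistake, because some also respond to hearing.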